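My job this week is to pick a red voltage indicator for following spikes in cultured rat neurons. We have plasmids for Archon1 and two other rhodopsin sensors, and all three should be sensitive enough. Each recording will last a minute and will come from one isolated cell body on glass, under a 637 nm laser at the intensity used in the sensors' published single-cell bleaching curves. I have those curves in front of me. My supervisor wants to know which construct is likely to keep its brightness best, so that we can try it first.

Can I carry the published ranking over to our experiment? It would be unsafe if we were lighting a slice with a lamp or LED and averaging over tissue. There, Archon1 is weakly excited and the trace includes everything else that fluoresces, so the baseline can fall by several percent within seconds despite the indicator's good reputation.

Our light, however, comes from a red laser at the published intensity, and I will be measuring one cell on glass. The indicator is strongly excited, and there is no surrounding tissue in the average. These are the conditions the curves describe, so I can use them as they stand.

I will read off the fraction of fluorescence remaining at one minute for each sensor and try the one with the highest value first. For analysis, I will outline the soma, subtract a nearby cell-free region, remove any slow bleaching in the usual way and express spikes as ΔF/F. Choosing the construct needs no separate survey of tissue drift.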